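If you studied rats, you would probably assume that an impulsive animal is one that goes for its reward before the signal. But watch one waiting with its nose in a port. Much more often it pulls out, stops and goes back. Count only finished trips, and you miss most of the false starts.

A virologist can make the same error with a cancer-treating adenovirus. Mouse tumor cells neither glow nor die, so apparently nothing entered. Yet they can be making an early viral protein, with infection stalled there. Both observers have demanded completion as evidence of initiation.

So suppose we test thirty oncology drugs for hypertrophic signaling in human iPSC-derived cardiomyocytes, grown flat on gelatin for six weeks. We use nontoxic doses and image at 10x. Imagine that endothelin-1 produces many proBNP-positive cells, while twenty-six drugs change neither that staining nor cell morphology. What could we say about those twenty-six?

Notice how far along the response we are looking. Anything that starts but doesn't get that far will resemble no response. Transcription is our false start, our early viral protein, while accumulated peptide and remodeling are the finished trip. Endothelin-1 shows only that a powerful stimulus gets far enough. We might therefore be issuing false reassurance.

All we could say is that twenty-six drugs were negative by imaging. In these cells, NPPA or NPPB mRNA can climb two- to fivefold without either proBNP or morphology revealing it. So take every drug to qPCR at 24 hours, and measure both genes, since a weak agonist may move only one. Put 10 nM bryostatin-1 beside endothelin-1 as a moderate control, and use four or five independent differentiations. You may write "inactive" when both controls respond and both genes' upper confidence limits stay under a threshold drawn from vehicle variation.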